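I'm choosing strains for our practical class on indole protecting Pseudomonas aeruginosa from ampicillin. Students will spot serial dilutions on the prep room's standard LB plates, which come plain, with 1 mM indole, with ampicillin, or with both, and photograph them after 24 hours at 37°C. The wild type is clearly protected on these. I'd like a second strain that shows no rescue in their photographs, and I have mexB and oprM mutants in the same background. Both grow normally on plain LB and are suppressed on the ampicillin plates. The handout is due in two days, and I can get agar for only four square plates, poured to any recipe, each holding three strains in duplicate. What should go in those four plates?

The students will compare photographs of four standard plates after 24 hours, and the second strain only has to show no rescue on those. Both mutants grow on plain LB and are suppressed by ampicillin, so what remains unknown is how they behave when indole is present.

Losing MexAB-OprM lets more ampicillin accumulate, plausibly lowering tolerance severalfold. Indole might raise tolerance around twofold, enough to rescue a wild type sitting near its limit but probably too little for a mutant well beyond it. A blank mutant lane could therefore reflect either a need for the pump or simple hypersensitivity. Lowering the ampicillin would help separate those explanations, but it would spend scarce plates on a dose the class will never see. Either explanation gives the desired photograph.

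Indole itself could inhibit an efflux mutant. At 1 mM I expect little harm, but the plate with indole alone will show it, and the students need healthy growth there. Rescue through another pump or AmpC is also possible. OprM serves several pumps, so its loss might give the cleaner result, though there is room to compare both mutants directly.

Dense spots could mislead because around a million cells can destroy ampicillin locally or leave a film. Spots containing hundreds should do neither, so the dilution series handles this. Three strains in duplicate fill each plate exactly, and one day of incubation fits the deadline if overnight cultures start now.

I would pour the four standard recipes unchanged, namely plain, 1 mM indole, ampicillin and both, and spot wild type, mexB and oprM in duplicate on each. After 24 hours at 37°C, I would choose the mutant that grows normally on indole and shows no rescue beside a protected wild type, preferring oprM in a tie. My one precaution is to avoid claiming in the handout that this proves the mechanism. I am fairly confident that one mutant will qualify.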